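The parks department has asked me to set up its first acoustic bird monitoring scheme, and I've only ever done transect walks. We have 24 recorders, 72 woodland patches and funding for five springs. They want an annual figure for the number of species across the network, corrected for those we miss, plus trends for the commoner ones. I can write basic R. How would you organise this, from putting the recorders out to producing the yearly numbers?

I'd rotate the recorders through three groups of 24 patches, each spanning your geography and woodland types. Give every patch two one-week deployments, early and late in spring, so late migrants get a fair chance. Keep points, dates and settings constant between years.

Mount recorders about 1.5 metres up, away from paths and streams. Record WAV files at 48 kHz for one minute in five, from an hour before sunrise to three hours after, plus some dusk and night sampling. Pilot the whole process at a few patches first.

Identify calls with BirdNET, then listen to the best clips to confirm each species per patch and deployment. Budget several weeks for this, because false positives inflate richness. Splitting each week into two separately verified blocks gives four repeat surveys, which estimates detection better.

For the annual total, calculate Chao2 with confidence limits in iNEXT, using patches as sampling units, and present it as a minimum for audible species. For commoner species, fit occupancy models in unmarked or spOccupancy, with year as a predictor, a patch random effect and date affecting detection. Birds present everywhere can decline without occupancy changing, so keep some transects for abundance.

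Back up all audio, so you can reprocess all five springs with one classifier version, and warn the department that five years will reveal only large changes.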